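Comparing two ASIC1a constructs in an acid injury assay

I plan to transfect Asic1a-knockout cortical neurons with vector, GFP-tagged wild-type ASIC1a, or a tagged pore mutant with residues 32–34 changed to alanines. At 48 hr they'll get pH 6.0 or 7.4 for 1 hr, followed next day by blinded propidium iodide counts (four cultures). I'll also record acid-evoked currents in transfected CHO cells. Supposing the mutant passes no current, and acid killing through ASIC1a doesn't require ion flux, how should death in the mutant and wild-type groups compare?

Let's follow the mutant from plasmid to dead cell. It must be translated, assemble into trimers, reach the surface, sense protons and engage the death machinery. The knockout background means there are no native ASIC1a subunits to lend it function.

Could it get left behind in the endoplasmic reticulum? We would then see neither current nor killing, and neither total GFP nor a silent CHO recording would reveal why. However, residues 32–34 lie in the region just before the first transmembrane helix that helps form the lower pore and control gating. Changing them can readily abolish conduction while sparing assembly and the extracellular proton sensor. Retention would have to remove a substantial share of surface channels to change our answer, and we have no particular evidence of that. Surface biotinylation would become important if the mutant failed to kill.

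Next we follow the neurons into the count. Only a minority will be transfected, so counting everything dilutes the effect, and dying cells may lose fluorescence or detach. Those losses should affect both constructs similarly, so they are unlikely to distort the comparison. We can limit them by identifying GFP-positive neurons before treatment and revisiting them, with GFP marking the vector group too.

On your suppositions, we expect the mutant to give about as much death as wild type at pH 6.0, with both clearly above vector and their own pH 7.4 controls. That result would also argue against serious retention, since the mutant must be responding to extracellular acid.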